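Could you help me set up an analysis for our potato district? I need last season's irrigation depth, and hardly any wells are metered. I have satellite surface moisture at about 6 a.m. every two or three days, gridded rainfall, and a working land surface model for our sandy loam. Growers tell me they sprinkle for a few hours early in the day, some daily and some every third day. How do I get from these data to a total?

The usual approach feeds the model a constant trickle, which could inflate your total by about half. Concentrated watering can keep modeled soil wetter on average, so a trickle needs surplus water to catch up. A difference of merely 0.01 cm³/cm³ can change the estimate by a fifth or more.

1. Get the growers' hours and build daily and every-third-day schedules. This matters most.
2. Check model–satellite offsets over similar unirrigated land, without rescaling your district's observations to an unirrigated model.
3. For each schedule, draw about 100 amounts per 16–24-day window, avoiding a range skewed far above the likely amount.
4. Weight the runs by exp(−Σ(observed − simulated)²/(2σ²)), with σ the satellite error standard deviation. Normalize, subtract rainfall from the weighted mean input, and resample states before continuing.
5. Sum the windows and report the spread across schedules.

Other groups have had mixed results, so test this on your sandy loam. Generate observations from known pulsed irrigation and retrieve it with both correct and constant timing. Compare seasonal totals, because weekly correlation can look superb either way.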